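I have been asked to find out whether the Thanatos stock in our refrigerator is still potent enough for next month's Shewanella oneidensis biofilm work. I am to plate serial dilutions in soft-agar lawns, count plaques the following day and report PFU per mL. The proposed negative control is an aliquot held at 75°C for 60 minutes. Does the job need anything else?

The heated aliquot makes me pause, because such material may increase attached biomass in a static crystal violet assay. Used as the denominator there, it could hide stimulation by live phage or overstate removal. Labs have had mixed results, so for that measurement I would check our stock against wells given an equal volume of plain medium.

My readout, though, is plaques. A plaque needs infectious phage multiplying in the lawn, and extra biomass cannot create one. I also won't be dividing by the control. It only has to show that lawns stay free of plaques when given inactivated material, and heated stock does that job properly.

So I'll make tenfold dilutions, plate a known volume of each with host cells, and plate the heated aliquot the same way. With the control lawn free of plaques, I'll count plates where the plaques are well separated. The titer is the count divided by the product of the plated volume in mL and the dilution, written as a fraction. I'm keeping the proposed control and running the titration as written.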